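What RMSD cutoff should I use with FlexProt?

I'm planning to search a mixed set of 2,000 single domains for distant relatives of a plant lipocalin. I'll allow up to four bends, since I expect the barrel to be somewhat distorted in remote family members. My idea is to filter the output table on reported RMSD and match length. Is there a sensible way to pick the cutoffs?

Recalculate the RMSD before you pick any cutoff. FlexProt's value describes fragments that have each been moved into place, and that freedom brings unrelated domains much closer as well. Even with only four bends, it tells distant homologs from decoys less reliably than a rigid fit does.

For every hit, export the matched residue pairs and count them to get N. Ignore the rotations and translations of the individual fragments. Pull those Cα atoms from your untouched input files and run Kabsch once on the whole set. That gives you the RMSD to use.

Next, combine it with length as RMSD − mN, where lower is better. Process some known remote homologs and random decoys the same way, and search for the m and cutoff that remove the most decoys without losing more than 10% of the homologs. Verify the settings on superfamilies you didn't tune on, with some sequence-similar decoys mixed in.

Then filter your 2,000 domains on the new score.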